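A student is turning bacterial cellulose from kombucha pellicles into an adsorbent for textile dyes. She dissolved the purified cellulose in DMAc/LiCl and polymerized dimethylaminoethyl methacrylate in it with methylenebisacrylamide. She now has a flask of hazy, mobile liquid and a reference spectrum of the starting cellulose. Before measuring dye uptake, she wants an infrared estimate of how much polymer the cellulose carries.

Begin with what absorbs. The 897 cm⁻¹ band tracks cellulose mass C. The 1724 cm⁻¹ ester band tracks both grafted polymer G and any separate crosslinked particles P. Their ratio is therefore approximately

R = I(1724)/I(897) = k(G + P)/C,

where k is a constant. R exceeds the desired value by the factor 1 + P/G, which can reach ten or more even in a liquid that flows.

Washing cannot reduce P, because the particles are insoluble and water closes the cellulose around them. However, at roughly 30 µm, they can be removed while the cellulose remains dissolved.

It follows that she should dilute fivefold with water-free DMAc/LiCl, centrifuge at about 1,450 × g for 10 minutes, and pass the supernatant through a 10–16 µm sinter. Only then should she precipitate in water, soak for five days with water changes, vacuum-dry and measure R.

This gives a relative index without proving covalent attachment. The bias for pellicle cellulose is uncertain, so she should also measure an unseparated portion and confirm that the pellet lacks the 897 cm⁻¹ band.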